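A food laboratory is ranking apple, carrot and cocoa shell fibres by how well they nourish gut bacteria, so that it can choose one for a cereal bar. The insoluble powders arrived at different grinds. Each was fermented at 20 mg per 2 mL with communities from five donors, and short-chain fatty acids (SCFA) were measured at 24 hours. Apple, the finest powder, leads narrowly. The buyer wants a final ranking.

Measure what inert particles of each grind do in cultures supplied with fermentable sugar. The need follows from how each reading arises:

SCFA ≈ donor baseline + nutrient contribution + P(size, mass).

P is the physical contribution of particles. It tends to be modest, grows as particles get finer, and can persist through 24 hours in 5% glucose. Subtracting two fibres within a donor cancels the baseline but leaves their difference in P, which could decide a close ranking.

Beads supply no nutrients, so bead cultures minus bead-free cultures estimate P. Without food, however, both produce almost nothing. Give both 5% glucose, and repeat at a concentration approximating the fibres' yield. Use washed beads at several masses from 0 to 500 mg, with the original donors, and fit SCFA ~ bead size + bead mass + (1 | donor).

Spheres have area 6 × mass / (density × diameter), so read P near each powder's area. This matching is approximate and untested. If the difference in P rivals apple's lead, leave the ranking unresolved. Not every laboratory finds this effect, so confirm it before adjusting anything.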